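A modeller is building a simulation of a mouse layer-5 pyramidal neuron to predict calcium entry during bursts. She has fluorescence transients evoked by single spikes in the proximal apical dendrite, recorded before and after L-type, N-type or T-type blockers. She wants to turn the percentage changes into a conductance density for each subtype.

Every channel's influx depends on the local voltage waveform V. Write control calcium as target plus remainder, X(V) + R(V). Complete block leaves R(V′), so

control − drug = X(V) + [R(V) − R(V′)].

Subtraction isolates X only when the bracket vanishes. ML218 plus NNC 55-0396 can shrink the spike, inflating T-type estimates. N-type block can widen it by removing BK potassium channel activation, making the difference negative.

Laboratories disagree, so measure V at the imaging site for each drug. Retest N-type block against a 1 μM iberiotoxin baseline, remembering that this describes broadened spikes. Fit densities directly only to selective reductions with V unchanged.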